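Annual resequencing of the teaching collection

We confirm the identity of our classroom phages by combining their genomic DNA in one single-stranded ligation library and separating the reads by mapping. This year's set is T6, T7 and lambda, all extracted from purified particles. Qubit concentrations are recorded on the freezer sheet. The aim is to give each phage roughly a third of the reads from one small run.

1. Pool equal masses by absorbance, using stocks cleared of RNA and free nucleotides, which inflate that reading. T6 has glucosylated hydroxymethylcytosine like T4, whose DNA Qubit seems to underestimate about threefold. Following the freezer sheet could hand T6 around 60% of the reads.
2. Add no extra T6 against anticipated dropout. Ligation retains this kind of DNA reasonably well, whereas multiple displacement amplification loses it severely.
3. Record both concentrations for every stock. The evidence comes mostly from T4, so check that T6's absorbance-to-Qubit ratio really exceeds the others.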